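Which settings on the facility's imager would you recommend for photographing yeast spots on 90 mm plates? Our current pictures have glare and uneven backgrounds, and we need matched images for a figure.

I'd start with reflected white light, no emission filter, the lid off and the plate on a matte black background, with one fixed manual exposure for the whole set. Menu names depend on the imager, but look for "epi white" or "colorimetric". Glare and uneven backgrounds usually come from the lighting geometry, so fix that first.

1. Wipe the base and let any condensation clear. Place the plate with the colonies facing the camera on black velvet or card, and mark its position so that every plate sits in the same place.
2. Set the field to about 10 to 12 cm across, with full resolution, 1 × 1 binning and the lowest gain. Use about f/8 if the aperture is adjustable, and focus on the colonies.
3. Run auto exposure on the plate with the heaviest growth, shorten it until the brightest spots reach about 70 to 80% of the maximum, and lock it. Save this as a protocol.
4. Turn on flat-field correction if it is offered. If lamp reflections remain, move the plate slightly off centre or diffuse the lamps with tracing paper, if the facility allows it.
5. Save 16-bit TIFFs along with the raw files. Apply identical linear brightness and contrast settings to every panel, and beware of exports that scale each image automatically.

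If the fixed lamps still cause glare, try white transillumination, which gives dark spots on an even background and works well on clear agar. A flatbed scanner at 600 dpi, with automatic corrections off and black cloth over the plates, is often easiest for large matched sets. For blue or red colony colour, use a camera on a stand with two diffused lights at 45 degrees and fixed white balance. Crossed polarisers on the lights and lens will remove stubborn reflections.

For the final figure, pour equal volumes (about 25 ml) from one batch of medium on a level bench, label the plates on the side, and image them all at the same incubation time.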